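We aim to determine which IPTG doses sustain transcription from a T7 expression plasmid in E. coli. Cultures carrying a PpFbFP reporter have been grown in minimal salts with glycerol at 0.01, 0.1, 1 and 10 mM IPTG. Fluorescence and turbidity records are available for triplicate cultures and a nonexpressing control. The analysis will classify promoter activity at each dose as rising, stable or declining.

Before any dose is classified, the series will be repeated aerobically with YFP in place of PpFbFP and everything else unchanged. An iLOV version will run alongside as the intended replacement. The existing records cannot settle the question, because heavily produced PpFbFP can lose fluorescence per biomass in this medium while transcription holds steady. Proteolysis is one cause, and a lack of flavin mononucleotide may be another.

For every culture, c will be fluorescence/OD less the control's ratio. We will choose an interval of exponential growth, such as OD 0.4 to 0.8, and estimate μ from ln(OD) and s from ln(c), each against time. Net fluorescence production will be reported as c(μ + s), with growth rates listed to reveal burden.

A dose will be labeled declining only if YFP supports that conclusion. A fall confined to PpFbFP will be treated as a reporter effect and examined by immunoblotting equal biomass at three times within the interval. Since iLOV has been validated in few settings, it will be accepted only at doses where its profile follows YFP.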